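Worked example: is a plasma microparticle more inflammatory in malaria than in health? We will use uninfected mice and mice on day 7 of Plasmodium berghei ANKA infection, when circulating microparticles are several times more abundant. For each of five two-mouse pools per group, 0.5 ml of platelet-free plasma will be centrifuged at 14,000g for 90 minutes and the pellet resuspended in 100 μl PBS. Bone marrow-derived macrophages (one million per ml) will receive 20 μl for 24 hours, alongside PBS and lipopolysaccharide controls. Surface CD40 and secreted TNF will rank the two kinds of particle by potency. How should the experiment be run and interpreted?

Your 20 μl dose contains the particles recovered from 100 μl of plasma, so the infected wells will receive several times more particles than the healthy wells. Unless the response is saturated, that could easily raise CD40 and TNF even if every particle were equally potent. Healthy particles might even look inactive simply because their dose falls below threshold. Neither PBS nor lipopolysaccharide controls can reveal this, and dividing the response by particle number afterwards won't fix it, because dose responses are rarely linear.

A smaller concern is carryover of cytokines from infected plasma in the unwashed pellet. Dilution should limit this, and one wash plus a final-supernatant control will cover it.

As written, your experiment compares activity per volume of plasma and cannot rank potency per particle. I would wash the pellets, then count each resuspended pool, for example by calibrated flow cytometry with counting beads. Give both groups the same series of particle numbers per macrophage in a constant volume, using perhaps four or five threefold steps. Healthy plasma will limit the top dose, so you may need more of it. Keep both controls and compare the CD40 and TNF curves across the five pools. If infected particles produce the same response at lower numbers, or a higher maximum, they are more inflammatory per particle. If the curves overlap, any advantage at equal volume reflects abundance.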